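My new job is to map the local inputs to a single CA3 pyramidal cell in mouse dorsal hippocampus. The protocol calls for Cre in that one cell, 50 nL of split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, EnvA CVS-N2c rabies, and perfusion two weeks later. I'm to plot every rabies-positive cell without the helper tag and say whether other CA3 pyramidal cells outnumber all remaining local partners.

Can I trust every dot on that map? Not near the injection. Even without Cre, this recipe labels up to about 20 cells there, none with convincing tag staining. The helper may well be making just enough TVA to let rabies in. Since I'm injecting among CA3 pyramidal cells, those extras could look exactly like the recurrent partners I'm after.

Real starters do give more hippocampal cells over a wider area, so the experiment is worth doing. I'll book a few additional mice without Cre, use the same lots and doses, and perfuse them at two weeks too. I'll keep local and distant tallies apart, leaving medial entorhinal counts as they are.

I want the highest control count, because a mean would understate a bad brain. Suppose it's 15, and my map has 46 pyramidal cells among 58. Taking 15 from each leaves 31 of 43, about 72%. I can't vouch for that as the true fraction, or identify which dots are false, but the majority would hold. I'll show the raw map beside the controls and claim only what survives this subtraction.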